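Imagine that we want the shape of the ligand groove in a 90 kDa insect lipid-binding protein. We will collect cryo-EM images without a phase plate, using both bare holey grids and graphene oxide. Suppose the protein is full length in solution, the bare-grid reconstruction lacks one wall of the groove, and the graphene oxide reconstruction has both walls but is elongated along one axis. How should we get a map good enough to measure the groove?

Begin with what a reconstruction averages. If a fraction p of aligned particles has the wall in place, its density is roughly p times that of the core. A small p puts the wall below the display threshold, so an absent wall does not show that p is zero.

Next consider the elongation, which is typical of poorly sampled viewing directions. For a direction v, the available number of complete particles is

n(v) = G(v) + N × p × q(v).

Here G(v) counts intact graphene oxide particles in that direction, N is the size of the bare-grid stack, and q(v) is the share of its intact particles with that view. Wherever G(v) is near zero, the second term provides almost all the information. Discarding the bare-grid data sets that term to zero.

For human kinesin-binding protein imaged with a phase plate, p is around one fifth, and those particles fill the gaps. The same benefit is not established for other proteins or without a phase plate, so use the following as a first attempt.

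1. Restore the complete bare-grid stack, so that earlier selections do not reduce N.
2. Take out the dominant classes lacking the wall. This enriches any complete particles. If p were 0.2, removing three quarters of the partial particles would raise their share to 0.2/(0.2 + 0.2), or one half.
3. Repeat 2D classification with more classes, allowing uncommon views to separate.
4. Select sharp, complete classes, even thinly populated ones, with the graphene oxide averages for comparison.
5. Check that they contribute where G(v) is low, then merge the two intact sets.

Measure the groove if directional resolution improves and both walls stay clear. If the new views are useful but too few, gather more untilted images in thin ice. If they are absent, tilting can help at this mass despite the signal penalty, so collect a pilot set at 30–35°.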